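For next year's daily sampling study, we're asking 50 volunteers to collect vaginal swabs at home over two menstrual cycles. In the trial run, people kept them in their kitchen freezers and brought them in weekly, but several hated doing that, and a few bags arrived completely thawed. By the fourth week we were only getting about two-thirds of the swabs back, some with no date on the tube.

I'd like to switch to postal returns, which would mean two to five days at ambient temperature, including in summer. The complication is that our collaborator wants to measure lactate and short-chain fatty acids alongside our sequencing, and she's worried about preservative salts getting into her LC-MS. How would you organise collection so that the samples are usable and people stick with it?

I'd switch to post, but collect two swabs each day, in a fixed order. Put the sequencing swab into a stabiliser suitable for home use, such as OMNIgene VAGINAL or DNA/RNA Shield. Your collaborator is right about the salts, so hers needs its own tube.

Her swab still needs quenching, because bacteria will keep making and consuming acids in transit. My first choice would be about 1 mL of 80 to 95% ethanol in a gasketed screw-cap tube. Check that it suits her derivatisation and that your carrier accepts it. Dry swabs with desiccant are easier to post and may do for lactate, but can lose volatile fatty acids.

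Pilot this with about ten donors, including some with Lactobacillus-poor communities. Split their material and compare immediate freezing with two, five and seven days at room temperature and 40°C, including unused kits as blanks. Agree on acceptable drift beforehand, say 20%. If it fails, keep daily postal DNA and take metabolite swabs once or twice weekly, frozen in an opaque box and collected by cold courier from willing volunteers.

For adherence, supply weekly packs of barcoded, colour-coded tubes in daily pouches, with spares and discreet prepaid mailers that fit a postbox, including absorbent and a leakproof bag. Preprint the dates and have people scan the tube from a daily text reminder, which records the actual time and opens a short form on bleeding, sex, products and antibiotics. Tell them to leave missed days empty and never to wet a swab in the liquid before use.

Have them post twice weekly, extending the pilot to cover the longest wait at home plus transit. Log tubes on arrival, freeze at minus 80°C, pay per completed week and get in touch after two missed days. You could receive 5,600 tubes, so book freezer space now, and try the kit first on the people who hated the last one.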